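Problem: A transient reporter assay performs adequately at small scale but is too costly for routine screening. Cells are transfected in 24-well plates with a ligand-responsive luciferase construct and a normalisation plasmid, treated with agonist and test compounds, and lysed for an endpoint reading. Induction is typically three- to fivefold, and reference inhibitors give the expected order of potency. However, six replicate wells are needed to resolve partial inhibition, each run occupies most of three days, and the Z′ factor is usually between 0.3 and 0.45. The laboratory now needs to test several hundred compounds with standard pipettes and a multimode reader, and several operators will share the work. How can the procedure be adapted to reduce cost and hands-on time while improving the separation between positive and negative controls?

Transfect one large batch, freeze single-use aliquots about 24 hours later, and screen in white 96-well plates. This removes transfection variation, probably your main noise, and gives every operator identical cells. Check that induction survives thawing.

Seed about 20,000 cells per well by multichannel, allow four hours for attachment, then add compounds and agonist at its EC80. Compare 6 and 16 hours for the best window. Add glow reagent directly and omit the normalisation plasmid.

Include eight wells of each control per plate, with matched DMSO below 0.5%. Once every operator achieves Z′ above 0.5, screen in single wells and retest hits in triplicate, checking viability and luciferase inhibition.

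If separation remains poor, try reduced or charcoal-stripped serum to lower basal activity, then a stable line.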